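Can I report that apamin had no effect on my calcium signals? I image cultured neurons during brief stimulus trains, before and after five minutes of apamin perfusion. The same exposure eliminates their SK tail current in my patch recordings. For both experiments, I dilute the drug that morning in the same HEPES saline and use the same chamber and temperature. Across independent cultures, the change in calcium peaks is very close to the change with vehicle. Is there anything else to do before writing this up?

Most people would first compare the drug and vehicle changes and put a confidence interval on the difference. That is the right approach here.

The time to doubt a saline dose is when the biological assay takes place in culture medium. A blocker can become much less effective there within minutes, even without serum. You would then incubate it in that medium and test the solution under voltage clamp before trusting a negative result. Your neurons, however, are imaged in the very saline used for patching, with matching exposure and temperature. You have already shown block under your assay conditions and have no reason to recalibrate or raise the dose.

Divide each neuron's peak after treatment by its peak before treatment. Average those ratios by treatment within each culture, then calculate the apamin minus vehicle difference and its 95% confidence interval across cultures. If the interval excludes a change large enough to matter, report that blocking SK current had no appreciable effect on calcium peaks with this stimulus, and show the tail currents alongside.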